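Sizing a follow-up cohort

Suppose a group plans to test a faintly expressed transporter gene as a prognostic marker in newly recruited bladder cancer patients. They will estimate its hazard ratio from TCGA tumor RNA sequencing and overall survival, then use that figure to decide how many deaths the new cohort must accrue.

Most people would take the hazard ratio from one download. Yet standard pipelines can rank patients differently enough to change a survival conclusion. This happens with weakly expressed LHFPL5; its reach beyond that gene is unsettled.

As a practical precaution, obtain both STAR and legacy RSEM values, declaring one primary before viewing outcomes. In the same patients, standardize each and fit identical Cox models. Report both hazard ratios with confidence intervals, the Spearman correlation and the fraction switching sides of the median. Size the cohort from the primary estimate, and state what the other would require.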